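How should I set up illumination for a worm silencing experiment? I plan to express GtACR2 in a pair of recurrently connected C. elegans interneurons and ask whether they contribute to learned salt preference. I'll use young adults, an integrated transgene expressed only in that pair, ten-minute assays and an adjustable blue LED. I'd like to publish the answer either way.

Best answer: Stray expression is the usual worry, but your transgene is confined to the pair.

What remains is choosing how hard to perturb a network that feeds back on itself. Such a network's output needn't track the size of the disturbance, so no single strength is guaranteed to expose an effect.

For you, that strength is LED intensity. In a few fly neurons, silencing phenotypes seen in dim light disappear in bright light, for reasons unknown. In your worms this is only a suspicion, but simply turning the LED up could lead you to publish a false negative.

Make dose a variable, since a null at maximum leaves lower doses open. Start with 1, 5, 20 and 100 percent, measuring irradiance at the agar and holding timing constant. Include opsin-free worms at every level, especially as worms avoid blue light, and check crawling speed. Estimate the difference from controls at each dose, correct for multiple comparisons, and repeat any effect in fresh animals. Publish the whole series, and say "not required" only if effects are negligible throughout and you have verified inhibition.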